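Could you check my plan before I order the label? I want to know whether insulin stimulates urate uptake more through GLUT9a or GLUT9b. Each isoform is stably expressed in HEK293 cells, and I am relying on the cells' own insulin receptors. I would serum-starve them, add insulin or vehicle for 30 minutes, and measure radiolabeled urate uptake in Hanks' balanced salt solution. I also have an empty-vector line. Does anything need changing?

Keep your plan, including the Hanks' solution. Potassium becomes a concern when the response depends on the Xenopus oocyte's endogenous insulin receptor, where even 2 mM can mask stimulation and distort isoform rankings. You are using human cells, so that oocyte behavior gives you no reason to abandon physiological potassium.

Choose an uptake time within the linear range, confirm signaling with a phospho-Akt blot, and subtract uptake in matching empty-vector wells. Then compare the isoforms across independent experiments, reporting each baseline along with the fold change and absolute increase after insulin.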